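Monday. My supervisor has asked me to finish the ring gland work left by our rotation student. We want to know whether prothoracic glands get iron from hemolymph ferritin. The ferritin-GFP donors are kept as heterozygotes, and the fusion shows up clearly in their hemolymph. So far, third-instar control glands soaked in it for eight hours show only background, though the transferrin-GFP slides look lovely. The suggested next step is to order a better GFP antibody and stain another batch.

Before ordering, I should estimate label per iron, which is tags per carrier over iron atoms per carrier. Transferrin comes to about 1:1. Our heterozygotes make mixed cages, probably with a few tags for up to 4,500 atoms, so call it 1:1,000. An antibody might help with that, but it would do nothing if GFP blocks the receptor interaction. I don't know whether either applies.

I'd rather detect the iron arriving, and the recipient is the crucial choice. Our control glands have no deficit to repair. Gland-specific AGBE knockdown gives me functional starvation with normal vesicle traffic, plus red heme precursors that fade on recovery.

1. I'll raise donors on iron-supplemented and iron-chelated food and bleed both groups.
2. I'll culture the AGBE brain-ring gland complexes in Schneider's medium with each hemolymph or with none. Co-cultured fat body, which supplies transferrin, will be my positive control. I'll try 24–48 hours and let the controls decide, finishing well before morphology changes around day four.
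3. I'll image under ultraviolet light and run Alas qPCR, which catches partial recovery better. Both must drop relative to medium alone.
4. I'll test ferric ammonium citrate and hemolymph from iron-fed transferrin-1 knockdown donors. I'll trust that knockdown only if its fat bodies stop rescuing.
5. I'll include Evi5-deficient glands, whose faulty trafficking should prevent rescue in culture. They can hoard tagged transferrin while starving, which is another reason to distrust brightness.
6. I'll inject second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. The Evi5 block seems incomplete, so I can score developmental delay in those larvae. Intact loaded protein should shorten it most.

I'll argue for ferritin if only iron-fed hemolymph rescues, losing transferrin doesn't abolish the effect, and free iron can't substitute. I still couldn't claim endocytosis or uptake by healthy glands. Another carrier might contribute, and the injections might work through other tissues. The antibody can wait while I set up crosses.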